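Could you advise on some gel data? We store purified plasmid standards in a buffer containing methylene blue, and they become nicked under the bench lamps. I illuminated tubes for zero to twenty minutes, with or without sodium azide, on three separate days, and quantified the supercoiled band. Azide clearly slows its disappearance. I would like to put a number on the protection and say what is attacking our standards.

A damage measurement includes whatever the scavenger does to the sample as well as what the exposure does. This matters in living cells, where a compound that shields plasmid may cause breaks itself. Carboxy-PTIO can leave lymphocytes with about 60% comet damage whether or not they receive cold plasma. Findings vary among laboratories and cell types, so anyone using cells should test the scavenger on unexposed ones.

Your tubes hold purified DNA, and your question concerns that same material. Azide has no metabolism, membranes or nucleases to disturb, so the ordinary comparison is right.

Convert each supercoiled fraction f to breaks per molecule using −ln(f), omitting lanes where the band has almost vanished. Fit breaks against illumination time for each day. Protection is 1 − (slope with azide)/(slope without), and you can report its mean and spread across days.

The effect is consistent with singlet oxygen, although azide can also quench the excited dye. Support that assignment with an unrelated quencher such as histidine, and keep the standards in the dark.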